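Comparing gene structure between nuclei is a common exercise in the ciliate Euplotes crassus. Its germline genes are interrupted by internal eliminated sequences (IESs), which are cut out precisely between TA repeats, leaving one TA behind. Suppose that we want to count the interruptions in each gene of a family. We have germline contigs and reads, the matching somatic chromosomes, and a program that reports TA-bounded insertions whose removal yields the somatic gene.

The program's output is a first count, and its discards need examining. An aligner cannot anchor on a tiny retained spacer between neighbouring IESs, so it opens one long gap. Treating this as one excision deletes bases that the cell keeps. The junction check fails, and a gene interrupted twice may appear uninterrupted.

Map the germline reads to the somatic chromosomes and locate clusters of alignment ends that lack an accepted IES. Retrieve or reassemble the germline sequence at each. If the somatic junction has two close TAs, search the insertion for the same TAs and intervening bases, allowing a spacer of just one base. Count two elements when both pieces have TA boundaries, together equal the net insertion length, and leave the exact somatic sequence on removal. Each must also reach the smallest size among your confident Euplotes IESs.

Such pairs are known from Paramecium, but neither their frequency here nor the accuracy of splitting should be assumed. Verify the spacer and outer junctions in reads, and sequence a sample from independently prepared DNA.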